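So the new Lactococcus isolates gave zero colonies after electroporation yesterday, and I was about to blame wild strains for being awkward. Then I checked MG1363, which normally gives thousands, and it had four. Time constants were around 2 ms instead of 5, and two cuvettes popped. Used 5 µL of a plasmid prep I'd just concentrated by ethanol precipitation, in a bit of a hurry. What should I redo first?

Redo the plasmid cleanup first. Short time constants and arcing point to salt carried over from the hurried precipitation, and with MG1363 failing too, the isolates haven't had a fair test.

Use a spin column and elute in water, or reprecipitate, wash twice with 70% ethanol, remove every drop and air-dry. Drop dialysis on a 0.025 µm membrane over water for 20 to 30 minutes also works. Recheck the concentration in case you lost some pellet, then use 1 to 2 µL, about 100 ng, per 40 to 50 µL of cells in fresh, cold, dry cuvettes.

Before using more isolate cells, pulse MG1363 with no DNA, with the cleaned prep and with an old prep that worked, if you have one. A blank near 5 ms clears the cells of being too conductive. If it also reads short, check the settings (typically 2.0 to 2.5 kV, 25 µF and 200 Ω for a 2 mm gap), then wash the cells twice more in ice-cold 0.5 M sucrose with 10% glycerol. If pulses are normal but only the old prep transforms, make fresh plasmid.

Once MG1363 gives thousands again, repeat the isolates alongside it. Give them up to 1 µg of clean DNA and two hours of recovery, and plate everything, since wild strains often are less efficient.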